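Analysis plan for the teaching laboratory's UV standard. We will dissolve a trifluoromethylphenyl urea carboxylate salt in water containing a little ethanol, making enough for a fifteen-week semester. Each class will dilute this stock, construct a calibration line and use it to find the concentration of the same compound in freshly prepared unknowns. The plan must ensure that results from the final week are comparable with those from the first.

The natural control is a weekly absorbance reading, but absorbance cannot establish identity. One salt of this description turns its aryl CF₃ into COOH over weeks in aqueous ethanol, in my view by hydrolysis, and the product also absorbs UV. Should ours follow suit, students would calibrate against the wrong compound.

Before each class, we will compare the stock with the original solid by high-resolution negative electrospray mass spectrometry, looking for a new ion 23.998 Da below the parent. We will store the reserve as dry, weighed portions and replace any stock showing that ion.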